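One alteration can disable several functions when they rest on common machinery.

In starved Zymomonas bacteria, deleting ATP synthase's catalytic part also weakens ATP production by other routes, for reasons unknown. Treating this mutant as a blank can exaggerate the synthase's role.

Mutations meant to stop the protein ATG2A from ferrying lipids can also loosen its hold on membranes. Again, two losses are liable to be counted as one, making lipid transfer seem more clearly necessary than it is.

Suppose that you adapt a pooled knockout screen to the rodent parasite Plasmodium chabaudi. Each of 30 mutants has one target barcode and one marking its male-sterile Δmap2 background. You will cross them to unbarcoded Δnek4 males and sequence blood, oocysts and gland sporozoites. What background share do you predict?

This plan also counts on a selective defect.

| Mutant | Meant to lose | Assumed to keep |
|---|---|---|
| Synthase | One ATP source | Other sources |
| ATG2A | Lipid transfer | Tethering |
| Δmap2 | Male fertility | Development after fertilization |

In P. berghei, the Δmap2 share is 50% in blood but lower and erratic in mosquitoes, possibly through a sporozoite defect. Suspect the same here, though it isn't established. It would inflate target frequencies and conceal losses.

Prefer Δhap2, and run a pilot through to glands. At each stage, divide background reads by background plus target reads. A neutral donor should give about 50% in every replicate. Replace one whose share declines, or varies much more in mosquitoes than in blood.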